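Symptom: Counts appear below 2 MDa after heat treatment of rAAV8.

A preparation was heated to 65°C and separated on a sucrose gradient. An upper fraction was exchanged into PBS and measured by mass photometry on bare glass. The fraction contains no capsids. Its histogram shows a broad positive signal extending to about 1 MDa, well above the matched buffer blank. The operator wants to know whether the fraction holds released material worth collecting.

The usual approach is to accept counts above the blank as real material, which fails when capsids repeatedly land on the glass and leave. Their contacts apparently generate low-mass background that blanks lack. It fades when heated VP1/VP2-containing capsids stick, but persists with VP3-only capsids.

This fraction has no capsids, so that background cannot arise and the blank is a valid comparison. Record sample and blank for equal times, report the excess as real small species, and collect the fraction. To learn whether any of it is DNA, see what nuclease removes.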